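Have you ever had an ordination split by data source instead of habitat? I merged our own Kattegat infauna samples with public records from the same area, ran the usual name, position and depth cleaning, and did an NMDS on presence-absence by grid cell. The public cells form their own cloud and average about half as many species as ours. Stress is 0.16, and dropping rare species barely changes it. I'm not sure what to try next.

A split by source is common in merged data, and with half the species per cell, my first suspect is unequal effort. Public cells may hold one grab, or a few stray records, where yours hold several. Jaccard and Sørensen both treat that shortfall as a difference in composition, and dropping rare species won't cure it because thin sampling misses common ones too.

The quickest check is to plot richness against the number of samples per cell, coloured by source. If both follow one curve, it's effort. Subsample to equal numbers of grabs per cell and rerun several times. Also try the ordination on Simpson dissimilarity, the turnover component from beta.pair in the R package betapart. If the clouds merge, the public lists are largely subsets of yours.

Your depth cleaning may have thinned the public cells too, if it dropped records deeper than the bathymetry. Grabs sit right at that cutoff, so small errors can remove whole stations. Losses can be heavy on the shelf but vary between datasets, so count them by source and rerun with the plausible stations restored.

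If the clouds stay apart, look at taxonomic resolution and scope. Name cleaning won't reconcile your species with someone else's "Polychaeta", or restore groups they never counted. List the taxa whose frequency differs most between sources. Species in one and their parent genus or family in the other point to resolution, so merge to the level both support. If whole groups are missing, keep only those that everyone recorded.

Next come methods. A 1 mm sieve loses small worms that 0.5 mm retains, a Haps core covers far less area than a 0.1 m² grab, and trawls or dredges bring in epifauna. Colour the public cells by original dataset, read the metadata, and keep only comparable, whole-community surveys.

Some of the difference could be real, given the Kattegat's strong halocline and history of hypoxia and trawling. Compare cells covered by both sources in similar years, on the same side of the halocline at about 15 m. A split that persists there points to method.

If you can't harmonise them, ordinate each source separately and see whether the same habitat gradients emerge, or run a partial dbRDA conditioned on source, provided the sources overlap in habitat.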